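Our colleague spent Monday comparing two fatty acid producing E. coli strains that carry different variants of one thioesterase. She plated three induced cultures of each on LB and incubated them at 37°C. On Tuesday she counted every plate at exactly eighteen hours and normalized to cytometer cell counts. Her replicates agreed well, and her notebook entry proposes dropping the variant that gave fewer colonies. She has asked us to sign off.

We should not drop either variant yet. Identical incubation times confound survival with recovery speed, and every replicate shares that bias. Cells stressed by their product may need around five days to appear, with delays that differ between near-identical strains. The slower strain sometimes proves far more viable, although slowness guarantees nothing.

She should hold the plates at room temperature, protected from drying, or replate if they are gone. She should then tally new colonies daily, planning on five days or more, and compare totals once neither strain has gained any for two days running.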